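When two linked processes govern one measurement, a drug aimed at the first may alter the second, and the result gives no sign of which did what.

Aminooxyacetate, for example, inhibits an enzyme that produces hydrogen sulfide, yet treated bacteria may give off more gas. The probable reason is that sulfide-consuming enzymes depend on the same cofactor and are inhibited as well, while other producers carry on.

In amyloid research, the chaperone BRICHOS prevents small, membrane-puncturing clusters from forming on fibrils. It also inactivates clusters that arose elsewhere, so the loss of activity exaggerates the fibril route. A side action that works with the intended one inflates the effect, and one that works against it can reverse it.

**Worked case**

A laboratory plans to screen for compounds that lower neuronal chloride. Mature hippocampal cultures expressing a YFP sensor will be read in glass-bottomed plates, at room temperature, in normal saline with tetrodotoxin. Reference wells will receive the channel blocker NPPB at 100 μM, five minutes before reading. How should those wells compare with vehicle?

Predicting a decrease treats the drug as acting on one process only. Chloride flux, however, reflects both the available pathways and the electrical driving force. Channel block is the intended action here, and the side action is a depolarization of roughly 10 mV, a property of NPPB that has to be measured. Passive chloride tends toward [Cl]out × 10^(Vm/59), with Vm in millivolts, so this raises its equilibrium level by about half. The outcome follows the sulfide pattern, although no shared cofactor is involved. The reference wells should read higher, and a screen scaled to them could rank its compounds backwards.

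A blocker can therefore load neurons with chloride, probably by driving it through pathways that stay open, and the rise should not be dismissed as acidification. Before screening, follow NPPB alone until the signal settles, both in normal saline and with gluconate replacing all but about 8 mM chloride. Influx should largely cease in the latter, while a surviving rise suggests pH or optical interference. Then record from sister cultures in current clamp to establish how far NPPB depolarizes them.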